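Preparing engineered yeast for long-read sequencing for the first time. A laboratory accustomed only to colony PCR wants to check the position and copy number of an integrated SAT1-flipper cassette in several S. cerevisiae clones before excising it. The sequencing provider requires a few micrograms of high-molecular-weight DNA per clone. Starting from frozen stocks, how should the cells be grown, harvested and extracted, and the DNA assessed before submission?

I would grow the clones on selective agar, because S. cerevisiae carrying the usual MAL2-driven flipper can grow poorly in nourseothricin broth. FLP can leak even in glucose, so omitting the drug risks accumulating cells that have lost the cassette.

Remove the walls enzymatically and purify the DNA on a gravity-flow column such as a Qiagen Genomic-tip 100/G. Bead beating and ordinary spin columns shear DNA. Practise on the parent first, which also provides your sequencing control.

1. Streak the stocks on YPD with 10 or 75 µg/mL nourseothricin, choosing a dose that stops the parent. Grow the parent for extraction without drug. Incubate for two to three days at 30 °C and check single colonies by junction PCR.
2. Spread each clone as several 2 × 2 cm patches on fresh selective agar and grow for one to two days. Avoid maltose, and harvest while young, since older cells resist digestion. If you must use liquid, grow a short, drug-free 50 mL YPD culture to an OD600 of about 1 to 2, and check retention by plating with and without drug.
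3. Scrape the patches into water, collecting the equivalent of 50 mL at an OD600 of 1 to 2. Pellet at 3,000 to 5,000 g for 5 minutes and wash in TE. Stay within the column's cell limit, and freeze spare pellets at −80 °C.
4. Digest with Zymolyase or lyticase in 1 M sorbitol, 100 mM EDTA and 14 mM mercaptoethanol for 30 to 60 minutes at 30 °C. Continue until most cells in a test drop burst in SDS under the microscope.
5. Pellet gently, lyse with RNase A and proteinase K, and purify according to the kit instructions. Use wide-bore tips and avoid vortexing.
6. Precipitate with 0.7 volumes of isopropanol, wash in 70% ethanol and dissolve overnight in 100 µL of 10 mM Tris, pH 8. Overdried pellets dissolve badly.
7. Quantify by Qubit, since NanoDrop also counts RNA. Aim for an A260/280 near 1.8, an A260/230 of 2.0 to 2.2, and fragments mostly above 30 to 50 kb by pulsed-field gel or the provider's sizing service.

Gentle phenol-chloroform extraction of the spheroplasts is a cheaper alternative if you have a fume hood.

Request about 50-fold coverage, or 600 Mb per clone. Count copies using reads spanning the whole insertion and both flanks, and search for cassette reads elsewhere. A few reads with only an FRT scar indicate excision during growth.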